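A pharmacologist who sees intestinal organoids glowing brightly with calcein naturally assumes that their export pump is weak. Yet organoids from animals colonized by microbes can be brighter although the tissue expresses more pump. Colonization possibly also induces the enzymes that make the dye fluorescent, so a substrate needing no activation is a better test.

The general point is that a signal has to be made, and the condition under study may change how much is made.

**Exercise**

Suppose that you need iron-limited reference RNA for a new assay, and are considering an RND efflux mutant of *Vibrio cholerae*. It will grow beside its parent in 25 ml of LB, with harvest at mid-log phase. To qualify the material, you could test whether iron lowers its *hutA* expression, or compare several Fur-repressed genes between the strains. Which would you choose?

**Solution**

The first test trusts a single cell-made signal across two physiologies, although altered physiology can boost signal production by itself. Efflux loss corresponds to colonization, *hutA* transcription to dye activation, and iron status to pump activity. Here the extra input is established: the envelope stress regulator CpxR induces *hutA* in the mutant while other Fur targets remain unchanged. You would label stressed cells as iron-limited.

Choose the second test. Since transcription cannot be bypassed as dye activation can, use different promoters, namely *irgA*, *tonB1* and *vibF*, alongside *hutA*. Include a *cpxR* deletion of each strain. A fall after adding iron qualifies nothing, because iron switches off Cpx, just as blocking siderophore synthesis does. Accept the RNA only if several targets are elevated independently of CpxR, and expect this mutant in LB to fail that test.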